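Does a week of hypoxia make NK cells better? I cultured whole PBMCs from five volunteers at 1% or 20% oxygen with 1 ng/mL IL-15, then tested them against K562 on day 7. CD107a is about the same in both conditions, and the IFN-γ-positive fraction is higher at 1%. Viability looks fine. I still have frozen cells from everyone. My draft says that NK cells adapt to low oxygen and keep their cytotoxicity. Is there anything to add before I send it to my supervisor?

Repeat the assay with a day 3 harvest before making either claim. Your pattern is what you would expect on day 7 even when hypoxia suppresses both responses earlier. The IFN-γ advantage probably comes from the controls, which lose cytokine output as they divide. Cells at 1% hardly divide at all.

Thaw your remaining PBMCs, load them with a division-tracking dye, and seed plates for days 3 and 7. Give each a five-hour challenge at its culture oxygen level. Subtract the unstimulated percentage from the stimulated percentage, then divide the hypoxic value by the normoxic value for each volunteer. Plot the separate values too, so you can see which arm moves.

Expect ratios below 1 on day 3. On day 7, compare IFN-γ among cells that have divided equally often. If the advantage shrinks, proliferation is contributing. That explanation is plausible but unproven, and it fits CD107a less well.

Finally, measure K562 death. Hypoxic cells can degranulate normally while carrying less granzyme B and killing poorly, so equal CD107a does not establish preserved cytotoxicity.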